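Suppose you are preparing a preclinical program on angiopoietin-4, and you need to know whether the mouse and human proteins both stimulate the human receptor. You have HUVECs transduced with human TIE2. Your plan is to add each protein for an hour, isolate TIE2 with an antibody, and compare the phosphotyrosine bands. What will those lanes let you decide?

Each band pools receptor from all over the cell. Human ANGPT4 gives a clear one and mouse Angpt4 a relatively weak one, yet the mouse protein does activate TIE2 at junctions.

So look there. Give confluent cultures 500 ng/ml for that hour, with untreated and ANGPT1 controls, and stain total and phospho-Tyr992 TIE2. On confocal images from repeat experiments, trace a few hundred junctions per condition from randomly picked cells. Divide phosphorylated by total signal. When that ratio rises above the untreated value, count the ligand as active, however faint its band.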